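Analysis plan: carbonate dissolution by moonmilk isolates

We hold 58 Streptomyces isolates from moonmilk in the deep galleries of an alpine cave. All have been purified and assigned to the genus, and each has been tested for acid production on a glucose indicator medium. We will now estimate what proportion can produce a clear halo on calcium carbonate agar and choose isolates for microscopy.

The primary outcome will be clearing on minimal agar containing 2 g/l CaCO₃, 0.5 g/l L-asparagine as the nitrogen source, and no added sugar. Every isolate will also be spotted on identical agar with 5 g/l glucose to detect any that require sugar. Growth and clearing will be scored separately after four weeks at 28°C, against uninoculated controls.

We chose this design because supplying glucose throughout could miss most dissolvers. Glucose promotes clearing on dilute nutrient agar but can suppress it on minimal medium, for unknown reasons. The indicator results will not be used to select isolates, since acidification does not reliably predict a halo.

We will count isolates clearing on both media (a), only without glucose (b) and only with glucose (c). Positive fractions will be (a + b)/58 without glucose, (a + c)/58 with it, and (a + b + c)/58 overall, the last being a lower bound. Because evidence for suppression is limited, we will compare b with c to establish the direction here. Remaining isolates will be reported as showing no detectable dissolution on either medium. We will not infer activity inside the cave.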